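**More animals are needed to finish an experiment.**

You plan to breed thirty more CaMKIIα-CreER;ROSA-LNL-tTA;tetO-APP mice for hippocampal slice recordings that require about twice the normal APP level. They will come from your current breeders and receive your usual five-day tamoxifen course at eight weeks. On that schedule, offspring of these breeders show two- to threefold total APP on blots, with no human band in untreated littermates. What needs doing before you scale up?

**Assessment.** Trouble at this stage arises when a colony is expanded around a driver, converter and responder whose combined output has never been measured, often on the strength of reporter results. For instance, ztTA is reportedly efficient with a fluorescent reporter but produces no detectable cortical human APP in young adults carrying tetO-APP and CaMKIIα-CreER or Thy1-CreER. Those crosses call for ROSA-LNL-tTA, and new combinations call for blots of induced and uninduced mice.

Your combination is already established. The existing blots come from the same stocks, at the same age and with the same tamoxifen course. They show that expression requires induction and reaches the level the recordings need. A further pilot would answer questions you have already answered.

**Action.** Keep the present converter and breeders. Work out the number of litters from the expected share of triple transgenics, and include a few spare animals, since a five-day tamoxifen course can cost around a tenth of young adults. Then genotype as usual, induce at eight weeks and proceed with the recordings.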